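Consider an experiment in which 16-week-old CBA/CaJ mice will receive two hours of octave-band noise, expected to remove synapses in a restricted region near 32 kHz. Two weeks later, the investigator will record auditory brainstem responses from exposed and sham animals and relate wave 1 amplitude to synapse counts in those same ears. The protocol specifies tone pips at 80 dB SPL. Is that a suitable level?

It is. The choice of level depends on the kind of loss being estimated. Recording only at 80 dB costs accuracy when the task is to predict broad loss across young, aged and noise-exposed-then-aged CBA/CaJ mice. In that population, wave 1 at 60 dB predicts counts better at 16 and 32 kHz.

Here the lesion is focal and only two weeks old. For such damage, 80 dB performs at least as well as 60 or 70 dB, and a quieter pip offers no advantage.

The investigator should average artifact-free responses as usual, measure wave 1, and relate it to counts from the matching cochlear region in the exposed and sham ears. Borrowing an equation calibrated without focal cases would give poor predictions at any of the three levels. Where such a calibration must be used, the slope of wave 1 growth from threshold to 80 dB, adjusted for otoacoustic emission threshold, does somewhat better.

This experiment supplies its own histology and should proceed at 80 dB SPL as written.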